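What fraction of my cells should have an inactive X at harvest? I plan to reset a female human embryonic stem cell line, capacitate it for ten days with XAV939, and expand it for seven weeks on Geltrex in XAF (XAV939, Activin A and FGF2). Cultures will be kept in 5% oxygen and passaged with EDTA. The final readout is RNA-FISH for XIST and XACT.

Best answer: You are creating a state at one time and measuring it many divisions later, with part of the original treatment left in to bridge the gap. But establishing a state and maintaining it are separate jobs. A condition that does the first may fail at the second, while the culture goes on looking healthy.

Here the state is X inactivation, and the bridge is Wnt inhibition. Expect about 90% of cells to have an inactive X after capacitation. In XAF, roughly a quarter may be eroded by three weeks, and XIST may be gone by seven. With only a final sample, you could conclude that resetting had never worked. The evidence is limited to one line and the cause is unknown, so don't single out XAV939.

I would expand in E8, where early erosion is nearer one cell in ten and XIST persists at 50 days. Bank cells and save RNA and coverslips when capacitation ends, then switch medium and feed daily. Follow XIST by qPCR every few passages, and harvest as early as you can.

Add H3K27me3 staining to your FISH at baseline, three weeks and harvest. A newly inactivated X can keep expressing XACT, so count a cell with two XACT signals as eroded only if it has lost both its XIST cloud and its H3K27me3 domain.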